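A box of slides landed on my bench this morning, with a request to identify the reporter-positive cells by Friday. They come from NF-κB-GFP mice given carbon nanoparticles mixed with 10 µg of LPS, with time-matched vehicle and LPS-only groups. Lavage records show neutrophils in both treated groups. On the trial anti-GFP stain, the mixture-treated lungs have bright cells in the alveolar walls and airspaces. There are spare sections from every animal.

The word carbon makes me pause, because clean carbon alone can cause inflammation while leaving every cell type unstained. In that experiment I would purify the populations and let target-gene qPCR decide. These particles were given with LPS, though, and the lungs I have to analyse already stain brightly. There is a visible signal to assign, so ordinary co-staining will do the job.

First, I will select comparable sections from each mouse and have someone code them. I will pair anti-GFP with pro-surfactant protein C for type II cells and with CD68 for macrophages, adding a nuclear stain. A Ly6G stain will help me distinguish recruited neutrophils.

Second, I will include sections without primary antibody to judge background and autofluorescence, plus single stains to check bleed-through.

Third, I will fix the microscope settings so that the brightest samples are unsaturated, and sample fields systematically without looking at GFP. Thin optical sections should separate macrophages from the epithelium beneath them. Brightfield images will show where the carbon lies, although uptake itself will not count as activation.

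Fourth, I will set one GFP threshold from the background controls and a separate set of vehicle sections, then apply it throughout. For each cell type, the score is the number of GFP-positive, marker-positive cells divided by all marker-positive cells.

Fifth, I will combine fields into one value per mouse, uncode the groups, and compare the mixture with vehicle, showing LPS alone alongside. A consistent increase identifies a population that activated the reporter.

Finally, I will describe this as a response to the mixture. These groups cannot tell me what carbon does alone, and finding which cells start the inflammation would take depletion or a cell-specific knockout. Friday's question can be answered from the slides I have.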